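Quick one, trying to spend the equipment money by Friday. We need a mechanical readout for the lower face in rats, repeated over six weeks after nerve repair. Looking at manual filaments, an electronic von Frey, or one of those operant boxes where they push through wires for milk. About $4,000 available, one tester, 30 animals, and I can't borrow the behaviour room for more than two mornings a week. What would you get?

I'd get manual filaments. Two sets, one as a spare, should leave plenty of your budget, and 15 rats each morning gives you weekly readings on all 30.

Cover roughly 0.4 to 60 g, since repaired nerves start numb and may later become hypersensitive. Habituate for three sessions. If rats chase the filament, allow about 12 days to teach them to rear and eat from your fingers, exposing the chin. Feeding thresholds often exceed a paw set's 15 g. Take two baselines, then test both sides blind with the up-down method, allowing about ten minutes per rat. Compare each side with its own baseline. Fix a cutoff beforehand and record nonresponders as such. Spend the remainder on holding enclosures, so the next rats can settle while you test, and a balance for calibration.

Electronic von Frey gives continuous values, but ramping a rigid tip against a moving chin is awkward. Operant boxes are better for pain avoidance, but training 30 rats won't fit your room time.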